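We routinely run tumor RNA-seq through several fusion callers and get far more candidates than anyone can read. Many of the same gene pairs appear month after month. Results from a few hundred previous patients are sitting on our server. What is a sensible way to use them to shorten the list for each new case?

Record which callers support every pair, past and present. Simply counting all appearances lets your noisiest tool get a genuine driver blacklisted.

Filter on agreement first, starting with two of three callers or three of seven. Next, divide the number of previous patients meeting that standard in a single sample by the number analyzed. Discard pairs exceeding 10%, assuming your commonest driver falls well below that. When recurrence comes from one tool, set its vote aside and weigh the remaining support. Evidence for this counting rule is limited, so test it on diluted positive controls.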